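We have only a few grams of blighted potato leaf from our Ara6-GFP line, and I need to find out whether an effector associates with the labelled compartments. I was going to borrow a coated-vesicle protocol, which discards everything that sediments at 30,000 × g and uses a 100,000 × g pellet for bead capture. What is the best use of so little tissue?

Save the 30,000 × g pellet and give it priority. Ara6 labels endosomes, which can sediment well before small coated vesicles, so the borrowed protocol could throw away most of your recoverable signal. Resuspend that pellet without detergent and capture on anti-GFP beads.

Evidence for this preference is thin and comes from another host. Check it by pelleting the same supernatant at 100,000 × g and capturing separately, which costs no extra leaves. Judge by total eluted effector and effector per captured bait, since both crude pellets may look promising.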